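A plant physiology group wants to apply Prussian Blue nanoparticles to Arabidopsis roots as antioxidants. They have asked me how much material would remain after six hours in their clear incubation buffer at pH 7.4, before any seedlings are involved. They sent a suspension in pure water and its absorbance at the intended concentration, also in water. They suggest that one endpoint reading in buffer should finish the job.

Dividing that endpoint by their water value could show about a fifth missing even if every particle survived. The higher pH weakens and blue-shifts the band within seconds, and acid restores it. I therefore need a starting measurement in the root buffer itself, taken less than a minute after adding the particles. After subtracting the buffer blank, I will divide the same sample's six-hour absorbance by that starting value and multiply by 100. Both readings will be at the buffer peak, near 685 nm, with the pH unchanged.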